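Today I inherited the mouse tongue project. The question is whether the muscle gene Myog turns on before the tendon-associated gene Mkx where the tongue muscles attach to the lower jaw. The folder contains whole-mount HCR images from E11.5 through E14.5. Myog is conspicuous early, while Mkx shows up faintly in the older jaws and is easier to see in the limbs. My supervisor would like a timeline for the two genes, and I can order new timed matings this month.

The timeline hinges on the young jaws with no visible Mkx. That worries me, because a scarce transcript in packed facial mesenchyme is just what a fixed whole mount can miss. I could end up ranking the genes by brightness. The limbs cannot vouch for the jaw, and turning up the probe would not make an empty image trustworthy.

So I need fresh-frozen sections for HCR of both genes, which means new embryos.

On collection days, I will work fast in cold, RNase-free PBS and record morphological stages. Heads will go into OCT without fixation, directly onto dry ice, and then to −80°C. I will section the full attachment region at 12–20 µm, keeping the series on charged slides.

For staining, I will begin with conventional conditions. Slides get cold 4% paraformaldehyde for roughly 15 minutes, then ethanol at 50%, 70%, 100%, and 100% for five minutes apiece, then PBS. I will hold off on protease. After 10–30 minutes of prehybridization at 37°C, I will apply the two probe sets at 4–16 nM and follow with standard washes and hairpin amplification. Signal over background in the youngest positive jaw will decide the concentration. Mkx gets the channel with the least autofluorescence, and I will lock the confocal settings.

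I will count only signal that rises above no-probe slides in successive sections and several embryos. Every stage previously scored as empty must be included, and I will keep stepping earlier until the sections are negative. If my earliest sample is positive, I can only say onset is at or before it. If the genes tie, I cannot order them. The timeline will name the preparation, and any tendon label will need anatomical and additional marker support.

The basis for this precaution is thin and may not extend to Mkx. Setting my sections beside the inherited images will let me check.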